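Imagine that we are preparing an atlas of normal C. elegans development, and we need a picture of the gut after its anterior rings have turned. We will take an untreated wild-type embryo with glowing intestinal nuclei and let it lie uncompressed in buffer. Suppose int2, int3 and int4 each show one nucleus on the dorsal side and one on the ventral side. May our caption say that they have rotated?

Think back to when that inference goes wrong. In unc-6, unc-40 and madd-2 mutants, you can find this very arrangement in rings whose membranes show a faulty turn. We don't know how often, but for those animals you would score cell outlines.

Now look at our embryo. It is wild type, nothing is pressing on it, and we are asking only whether int2 through int4 have turned. In that setting, dorsal and ventral nuclei do go with rotation. So we read the picture in the usual way and caption the rings as rotated.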